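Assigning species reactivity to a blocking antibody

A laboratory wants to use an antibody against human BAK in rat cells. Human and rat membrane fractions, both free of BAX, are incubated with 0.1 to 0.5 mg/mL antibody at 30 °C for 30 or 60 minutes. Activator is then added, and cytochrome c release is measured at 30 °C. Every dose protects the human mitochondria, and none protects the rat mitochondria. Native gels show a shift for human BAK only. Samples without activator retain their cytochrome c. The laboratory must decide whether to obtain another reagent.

The laboratory should obtain another reagent. A negative result with an ortholog can mislead when antibody and sample have met only on ice before activation. A slowly binding target may then still be free when the activator arrives, and irreversible release begins before the antibody can catch up. Here, however, the antibody had up to an hour at assay temperature before any activator was added. Cold cannot explain the failure, and neither extra time nor extra antibody produced a sign of binding.

The ordinary reading therefore applies. The human samples establish that the antibody is active, the samples without activator establish that the membranes stayed intact, and the missing rat gel shift agrees with the missing protection.

Record the conclusion with its conditions: "No binding or inhibition of rat BAK was detected after pre-incubation with up to 0.5 mg/mL antibody for up to 60 minutes at 30 °C." Very weak binding remains possible, but it would be of no practical use in this assay. Keep the antibody for human samples.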